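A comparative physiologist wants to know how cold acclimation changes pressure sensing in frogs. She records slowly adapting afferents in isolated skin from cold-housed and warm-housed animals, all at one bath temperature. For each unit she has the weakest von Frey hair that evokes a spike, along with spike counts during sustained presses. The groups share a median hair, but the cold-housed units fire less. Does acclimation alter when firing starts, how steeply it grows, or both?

Suppose a unit with threshold T fires at rate R = g × (F − T) when force F exceeds T. Either lowering the gain g or raising T reduces R, so fewer spikes alone cannot identify the cause.

A set of hairs reports the smallest available force at or above T. If neighbors deliver 5 and 10 mN, thresholds of 6 and 9 mN both read as 10. Medians inherit this rounding, and hand application adds noise. Matching medians are therefore compatible with a substantial shift.

Removing the rounding requires a force that passes through every value. Let F = k × t, where k is the loading rate. A spike initiated at time T/k reaches the electrode after conduction delay d, giving latency L = T/k + d. Hence T ≈ k × (L − d), and the procedure follows.

1. Position a feedback-controlled probe on the unit's most sensitive spot.
2. Ramp continuously from 0 to 100 mN over 10 seconds. Adjust the range in pilot frogs, slowing the ramp if units fire almost at once, then fix rate and tip for both groups.
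3. Read the measured force at the first evoked spike. Record silent units as above the maximum. Keep hair values separate, because contact area and loading rate differ.
4. Measure firing with separate 10-second steps, for example from 2 to 150 mN.
5. Estimate the threshold ratio and its confidence interval within each fiber class. Call threshold preserved only if the interval excludes a meaningful shift.

The equation also supplies two checks. If T rose, fewer units should answer the weakest steps. Plotted against F − T, the curves should converge if threshold explains the loss, whereas different slopes suggest altered gain.

Experimental support for the ramp's greater sensitivity is indirect, so she should apply both methods to the same units. Slow ramps may not suit rapidly adapting units, which depend on velocity.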